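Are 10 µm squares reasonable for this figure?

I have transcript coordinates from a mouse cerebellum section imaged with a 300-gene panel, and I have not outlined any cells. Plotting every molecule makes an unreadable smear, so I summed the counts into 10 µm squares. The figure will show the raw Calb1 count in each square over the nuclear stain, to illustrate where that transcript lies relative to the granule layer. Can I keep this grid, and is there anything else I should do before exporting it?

You are displaying the counts of one chosen gene, so nothing in your figure depends on estimating which genes vary together. Your 10 µm grid is fine.

Cell-sized squares become a concern when you feed a panel like yours into independent component analysis to discover cell-type signatures. The squares can be so sparse that components end up describing individual genes. For that job, you would start near 40 µm and count contributor genes per component across several widths. Your figure involves no such inference, and wider squares would only blur the thin Purkinje cell layer where Calb1 is abundant.

Assign each Calb1 molecule to a square using floor(x/10) and floor(y/10), with coordinates in micrometers, and count the molecules in each. Keep zero-count squares within the tissue, since absence is part of the picture. Check alignment with the nuclear image, use a sequential color scale labeled as transcripts per 100 µm², and add a scale bar. State the square size in the caption, describe the figure as a transcript density map, and export it.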